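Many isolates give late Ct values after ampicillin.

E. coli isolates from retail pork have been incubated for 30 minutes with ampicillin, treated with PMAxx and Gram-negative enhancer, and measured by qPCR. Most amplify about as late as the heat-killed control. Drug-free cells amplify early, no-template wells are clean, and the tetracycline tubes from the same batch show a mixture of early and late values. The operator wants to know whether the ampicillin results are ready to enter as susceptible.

Enter them as indeterminate and repeat without enhancer, including ampicillin-exposed resistant and susceptible control strains.

The likely cause is that ampicillin and enhancer together can open resistant cells to the dye. Signal loss then says nothing reliable about susceptibility. Unexposed cells withstand the enhancer, which is why the routine controls passed.

To confirm, process both control strains with and without ampicillin, dividing each into undyed, PMAxx-only and PMAxx-plus-enhancer portions. Retain the heat-killed and no-template controls. Compute ΔCt = Ct with dye − Ct without dye. A large value in the resistant strain only when drug and enhancer are combined identifies the fault. Accept a condition only if that strain, after exposure, resembles live cells while the susceptible strain gives a distinctly higher ΔCt.

Check tetracycline separately in the same way. Expect to retain 1× enhancer there, because omitting it can produce false resistance.

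To prevent recurrence, make both drug-exposed controls mandatory for every batch. These effects are documented in very few strains and may vary with resistance mechanism, so confirm the repeated calls by broth microdilution.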